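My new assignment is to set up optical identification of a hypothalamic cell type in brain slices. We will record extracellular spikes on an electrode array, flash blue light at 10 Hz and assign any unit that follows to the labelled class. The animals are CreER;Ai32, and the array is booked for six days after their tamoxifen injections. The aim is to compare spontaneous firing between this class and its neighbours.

This scheme works only if every labelled neuron answers a flash with a spike. Any that stay below threshold will be filed among the neighbours, and six days after tamoxifen that could be nearly all of them. Seeing fluorescence would not reassure me, since useful photocurrent can take weeks longer to develop.

I will move the booking to at least three weeks after dosing. I am borrowing that figure from one spinal cord driver, and hypothalamus could differ. To settle it, I will voltage-clamp fluorescent neurons at −70 mV at several intervals after injection and track their peak response to 500 ms of light. All experimental animals will then get the same wait.

The 10 Hz rule also needs justification. With constitutive Ai32, some spinal interneurons sustain that rate, whereas others, prepared and illuminated differently, struggle at 2 Hz, and the cause has not been isolated. I will test resting labelled cells at 0.1, 2 and 10 Hz with the light used on the array, then base my identification rule on their measured spike probability and jitter.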